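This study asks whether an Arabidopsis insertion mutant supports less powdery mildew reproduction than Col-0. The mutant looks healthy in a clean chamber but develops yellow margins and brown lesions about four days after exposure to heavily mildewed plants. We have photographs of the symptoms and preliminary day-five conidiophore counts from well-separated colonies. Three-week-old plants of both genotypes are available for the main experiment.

Infection-induced lesions can appear earlier and spread further as spore density rises. Because mildew requires living tissue, early counts on separated colonies may precede any restriction and falsely suggest full susceptibility.

The primary outcome will therefore be conidiophores per mm² seven days after joint inoculation at about 100 conidia/mm², verified on agar-coated coverslips. We will stain one leaf from each of at least ten plants per genotype with trypan blue and count mature conidiophores in five random 0.16 mm² fields. Necrotic and empty fields will be retained. Each total divided by 0.8 mm² gives one replicate, and we will repeat the inoculation independently.

Secondary outcomes, at 1 conidium/mm², will be hyphal length through day four and conidiophores per colony on day five. Normal values here with a reduced primary outcome will suggest late resistance, without establishing necrosis as its cause.

We will accept a negative result only if photographs show lesions well before harvest, with uninoculated controls remaining clear. These settings rest on one mutant, so if onset shifts, we will harvest about three days after it.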